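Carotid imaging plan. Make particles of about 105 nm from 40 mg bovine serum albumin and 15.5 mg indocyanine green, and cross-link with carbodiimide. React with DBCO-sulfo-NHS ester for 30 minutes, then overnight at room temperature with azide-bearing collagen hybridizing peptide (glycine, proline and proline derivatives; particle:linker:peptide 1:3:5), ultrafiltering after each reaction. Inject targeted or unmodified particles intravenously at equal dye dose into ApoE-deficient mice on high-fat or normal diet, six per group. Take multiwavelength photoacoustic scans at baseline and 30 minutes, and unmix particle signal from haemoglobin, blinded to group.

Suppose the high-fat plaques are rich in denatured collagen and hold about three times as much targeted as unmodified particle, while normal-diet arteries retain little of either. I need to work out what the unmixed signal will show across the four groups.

The obvious reading is that unmixed signal follows the amount of indocyanine green retained, making targeted particles in high-fat mice the brightest group.

That could fail if coupling changed the dye's spectrum or acoustic output, and erasing the difference would require targeted particles to give only a third as much signal. However, neither peptide nor linker absorbs in the near infrared. The NHS ester reacts with albumin amines, which the dye lacks, and the click reaction is mild. The dye's spectrum depends mainly on its packing and albumin binding, both established in the cross-linked particle before coupling. Light surface modification is very unlikely to shift it enough to matter.

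Baseline scans should show only background in all four groups. At 30 minutes, high-fat mice given targeted particles should show strong plaque signal, roughly three times the rise seen with unmodified particles. Both normal-diet groups should show similarly low signal in the artery wall. The straightforward reading holds, with the extra signal reflecting greater particle retention in plaques rich in denatured collagen.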